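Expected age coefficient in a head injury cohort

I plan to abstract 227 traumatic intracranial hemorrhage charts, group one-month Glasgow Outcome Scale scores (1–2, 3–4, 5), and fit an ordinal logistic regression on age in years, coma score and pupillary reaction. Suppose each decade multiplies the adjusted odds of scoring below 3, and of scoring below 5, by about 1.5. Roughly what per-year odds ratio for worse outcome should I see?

Let's draw the three outcome groups in a row, with two cuts between them. The first separates scores of 1–2 from 3–5, and the second separates 1–4 from 5. Scoring below 3 and scoring below 5 are therefore exactly the two cumulative outcomes our model describes.

We should ask whether one age coefficient can serve both cuts. If age strongly affected death or vegetative state but barely affected good recovery, a single odds ratio would blur that difference. Here we have supposed about 1.5 at both, so proportional odds holds for age. Coma score or pupils could behave differently across the cuts, but the departure would have to be substantial to move the age estimate much.

Now we change units. Age acts additively on the log odds, so we take ln(1.5), about 0.405, and divide by ten to get 0.0405 per year.

Exponentiating, we should see an adjusted odds ratio of about 1.04 per year, or roughly 4% higher odds of a worse outcome for each year of age. If our software models the odds of a better outcome, the same result will appear as about 0.96.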